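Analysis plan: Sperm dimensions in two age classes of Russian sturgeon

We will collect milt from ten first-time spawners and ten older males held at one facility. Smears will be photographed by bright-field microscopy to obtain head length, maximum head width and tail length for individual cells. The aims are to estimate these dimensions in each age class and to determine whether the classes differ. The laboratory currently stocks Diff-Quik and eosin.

Only Spermac-stained smears will enter the analysis. Both stocked stains can swell heads in this species, Diff-Quik even after fixation, and exposures brief enough to avoid swelling give inadequate contrast. Processing both age classes alike would still leave head sizes inflated.

Slides will receive kit fixative (5 minutes), air-drying (37 °C, 15 minutes) and solutions A, B and C (1 minute each, each followed by a tap-water wash). They will then be air-dried and imaged at 1000×.

Since validation of this preparation is sparse, initial slides will be reviewed against approximate electron microscopy dimensions: heads of 8 by 1.5 µm and tails slightly above 50 µm. Rounded or much wider heads, or much shorter tails, will halt processing. The stain will be replaced if no timing corrects both faults.

About 30 cells per male will be measured, with the acrosome assigned to the head and the midpiece to the tail. Cells bearing an acrosomal filament will be tabulated separately. Age classes will be compared using each male's means, with differences reported alongside 95% confidence intervals.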